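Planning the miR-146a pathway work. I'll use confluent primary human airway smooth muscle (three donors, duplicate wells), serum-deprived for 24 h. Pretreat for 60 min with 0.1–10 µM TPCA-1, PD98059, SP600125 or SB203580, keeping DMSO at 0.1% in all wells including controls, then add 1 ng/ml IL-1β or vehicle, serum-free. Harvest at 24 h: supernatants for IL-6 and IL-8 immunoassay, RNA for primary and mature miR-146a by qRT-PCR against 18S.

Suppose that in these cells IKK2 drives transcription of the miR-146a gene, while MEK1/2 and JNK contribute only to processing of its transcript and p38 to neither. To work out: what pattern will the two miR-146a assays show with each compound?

I start with what each assay measures. The primary transcript is a short-lived pool set by transcription against processing and decay, while mature miR-146a is stable and reflects production accumulated over the 24 hours. Blocking transcription should lower both, whereas blocking processing should lower only the mature form. If MEK and JNK played no part, both readings would match IL-1β with DMSO.

Could cell death mimic inhibition? It could certainly lower secreted IL-6 and IL-8, but losing cells removes 18S along with the target RNAs, so it largely cancels in these ratios. Injury would have to be extensive, and oddly selective, to deplete a stable microRNA while sparing its short-lived precursor. I think that unlikely in confluent, quiescent smooth muscle at these doses and 0.1% DMSO, and it would show as detachment and poor RNA yield.

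I also wonder about selectivity, particularly for SP600125, which inhibits other kinases at around 10 µM. To change the pattern, it would have to suppress IKK2-driven transcription substantially. Some blurring at the top dose is possible, but I wouldn't expect it to resemble direct IKK2 blockade across the concentration series.

I therefore expect IL-1β to raise both RNAs, and TPCA-1 to reduce both towards unstimulated levels in a concentration-dependent way. PD98059 and SP600125 should reduce the induction of mature miR-146a, probably partially and mainly at the higher concentrations, while primary miR-146a stays induced. It may rise further if the affected step is Drosha cleavage, but need not if the block lies later or the unprocessed transcript is degraded. SB203580 should leave both essentially unchanged, even if it lowers cytokine release.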